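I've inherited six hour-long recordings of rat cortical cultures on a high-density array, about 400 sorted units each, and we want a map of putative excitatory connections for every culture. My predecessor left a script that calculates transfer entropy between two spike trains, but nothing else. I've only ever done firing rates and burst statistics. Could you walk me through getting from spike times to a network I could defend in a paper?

I'd calculate transfer entropy (TE) across delays, test it against jittered spikes, and keep only sharp, short-latency peaks. The main difficulty is that network bursts make unconnected cells look coupled.

- Clean the units first. Remove duplicates, units with over about 1% of intervals below 1.5 ms, and those with fewer than a few hundred spikes.
- Test the script on a train and a copy shifted by 3 ms with most spikes deleted. It should recover the direction and delay, and it must condition on the target's own past. Ito and colleagues (2011, PLoS ONE) describe delayed TE if you need to add delays.
- Use 1 ms bins and delays of 1 to 20 ms, saving each ordered pair's peak. With about 160,000 pairs per culture, time a subset first.
- Jitter the source spikes within about 10 ms either way and repeat, again taking the peak across delays. This preserves slow burst structure. Screen with 100 surrogates, then run thousands on survivors to get p-values fine enough for a 5% false discovery rate across all pairs.
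- Check the cross-correlograms, because TE also scores highly when a spike predicts silence. Take each pair's sign at its correlogram's peak lag, since a real synapse can look negative at the wrong one. Drop negative pairs without calling them inhibitory, as they may simply be unconnected. Keep narrow excesses at roughly 1 to 8 ms, and reject broad humps or zero-lag peaks.
- Flag A-to-C edges whose delay matches a route through B, or the difference in delays from a shared driver. Conditioning on that third cell helps resolve them.

To defend the maps, show that edges replicate between half-hours, survive excluding bursts, and become rarer with distance. Run the pipeline on a simulated bursting network with known wiring and report its precision with and without the sign filter, whose benefit in bursting cultures is uncertain. If bursts dominate your results, use only the spikes between them, or try GLMCC, which fits out the correlogram's slow background.

Settle the settings on one culture and freeze them for the other five. Match spike counts before comparing densities, since active cultures yield more detections, and treat the culture as your replicate.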